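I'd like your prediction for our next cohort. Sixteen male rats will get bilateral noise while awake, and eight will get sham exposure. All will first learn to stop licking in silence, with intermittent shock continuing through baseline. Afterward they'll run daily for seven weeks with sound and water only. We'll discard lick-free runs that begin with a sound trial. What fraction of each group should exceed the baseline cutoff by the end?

An idle rat can pass for one that hears silence, but your exclusion of lick-free runs handles that. My forecast depends more on the fact that the rules become lenient just when the treatment is given. A response suppressed by punishment recovers when punishment ends, and a before-and-after comparison credits that recovery to the treatment.

For you, the recovering response is licking in silence. Expect most or all rats in both groups to exceed the cutoff. Shams can reach several licks per silent trial as early as the first shock-free test, against a cutoff of about one. The evidence comes from small groups tested less often, so I can't give you a daily curve, but more unpunished practice is unlikely to help. You would overestimate incidence and lose the distinction between lasting and transient cases.

For an interpretable fraction, continue the baseline shock schedule unchanged in both groups. Use each rat's lowest one-second shock that breaks spout contact, generally 0.25–0.75 mA. Deliver it for at most half of silent licks, never in the first two seconds, and no more than twice per preceding band or ten times per session. Tinnitus-like licking can withstand that much. You should then see shams stay within the cutoff, nearly all exposed rats test positive early, and roughly half remain so in weeks five to seven, depending on your exposure.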